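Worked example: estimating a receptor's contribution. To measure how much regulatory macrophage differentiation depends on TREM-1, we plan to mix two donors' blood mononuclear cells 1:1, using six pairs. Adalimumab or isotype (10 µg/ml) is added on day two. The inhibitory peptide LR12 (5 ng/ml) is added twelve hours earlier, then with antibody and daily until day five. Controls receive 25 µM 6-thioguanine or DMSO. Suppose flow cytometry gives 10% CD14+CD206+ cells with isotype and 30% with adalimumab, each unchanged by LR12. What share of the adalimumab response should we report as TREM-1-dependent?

Adalimumab raises the CD14+CD206+ fraction from 10% to 30%, a response of 20 percentage points. With LR12 the response is still 20 points, so the tempting calculation is (20 − 20)/20, or 0% dependence. That calculation measures the receptor's contribution only if the peptide actually blocked it.

LR12 is a twelve-residue peptide with a mass of roughly 1,300 daltons, so 5 ng/ml is about 4 nM. It acts as a decoy, competing with TREM-1 for its ligand, and is ordinarily used in culture at tens of micrograms per millilitre. The planned dose is thousands of times lower. Short, unprotected peptides are also degraded in serum-containing cultures, and even if every addition survived, the total would reach only roughly 20 nM. Pretreatment and daily dosing cannot close that gap. Substantial inhibition is therefore unlikely, and unchanged percentages would be expected whether TREM-1 drove all of the response or none of it.

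The controls do not resolve this. Isotype establishes the baseline for adalimumab, while 6-thioguanine and DMSO test a different compound and its vehicle. None shows that TREM-1 signalling fell. Six donor pairs improve precision, but all six receive the same doubtful dose.

First check whether ng/ml was written in place of µg/ml. Then titrate LR12 into the micromolar range alongside a scrambled peptide, checking viability and confirming that it suppresses a ligand-driven, TREM-1-dependent response under these culture conditions. Repeat the differentiation experiment at that dose, ideally with a blocking antibody or TREM1 knockdown as independent support. The fractional loss of the 20-point response would then estimate the receptor's contribution.

For now, we should report that 5 ng/ml LR12 did not alter the response, and that the TREM-1-dependent share cannot be estimated from this experiment.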